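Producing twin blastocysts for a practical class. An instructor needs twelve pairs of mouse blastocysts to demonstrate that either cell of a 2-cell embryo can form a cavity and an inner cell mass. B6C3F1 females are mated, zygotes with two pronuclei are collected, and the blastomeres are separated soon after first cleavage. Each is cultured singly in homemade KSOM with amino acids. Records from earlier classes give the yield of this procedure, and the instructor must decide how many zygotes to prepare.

The blastocyst yield of separated blastomeres depends jointly on the origin of the embryo and on the medium, so a planning rate must come from the same kind of embryo under the same conditions. This matters most for split parthenotes, which can largely fail in KSOM(aa) even though it supports intact parthenotes and split fertilized embryos. That failure has been seen in only one laboratory, but it justifies starting such work in a single-step human IVF medium and comparing media before setting numbers.

The class embryos, however, come from matings and have two pronuclei. They are fertilized, and KSOM(aa) is adequate for bringing their halves to the blastocyst stage. The earlier records also describe exactly the material being used.

The instructor should therefore keep the usual medium and needs no comparison of media. Divide twelve by the recorded fraction of zygotes that end as two blastocysts, and add a margin for variation between batches. The twins may have fewer cells than they would in a clinical medium, but this does not affect the demonstration.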